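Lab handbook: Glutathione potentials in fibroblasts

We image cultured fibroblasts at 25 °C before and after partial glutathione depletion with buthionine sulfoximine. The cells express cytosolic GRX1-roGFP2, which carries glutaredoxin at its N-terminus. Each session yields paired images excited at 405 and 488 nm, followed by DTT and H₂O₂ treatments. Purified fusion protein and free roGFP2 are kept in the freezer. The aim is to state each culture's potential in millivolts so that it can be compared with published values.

1. **Start with −290 mV as this sensor's midpoint.** The familiar −280 mV describes free roGFP2 and would make our results about 10 mV too oxidizing. Catalysis leaves equilibria alone, but joining a domain to roGFP makes a different protein, whose disulfide can differ in stability.

2. **Check that the sensor suits the sample.** Its midpoint should be within about 30 mV of the expected potential. Severe depletion calls for GRX1-roGFP2-iL, at about −243 mV.

3. **Titrate both freezer stocks in parallel.** The shift rests on sparse evidence, so we verify it ourselves. Incubate for 2–3 hours in degassed pH 7.0 buffers with varied DTT ratios, for which E = −323 + 12.85 ln([oxidized DTT]/[reduced DTT]) mV. Sharing buffers means that an error in the reference potential moves both midpoints equally.

4. **Calibrate cuvettes and cells separately, because their signals differ.** Subtract background, then obtain the 405/488 ratios Rred with DTT and Rox with H₂O₂. Divide the oxidized 488 nm intensity by the reduced intensity to obtain k.

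5. **Convert each ratio R to a degree of oxidation.** Use OxD = (R − Rred)/[k(Rox − R) + (R − Rred)], since the ratio is not linear in oxidation.

6. **Fit a separate midpoint for each protein.** Use E = E°′ + 12.85 ln[OxD/(1 − OxD)]. The fusion should fall roughly 10 mV below the free sensor. A repeatable gap is no reason to discard a preparation, and your fitted value replaces the default in step 1.

7. **Apply that equation to the cells and subtract 59.16 × (pH − 7) mV.** This accounts for the protons involved in reduction.

8. **Recheck readings near or beyond 10% or 90% oxidation.** Small errors grow large there, so use a second sensor of overlapping range with its own midpoint.

9. **Record the construct, midpoint and pH.** The offset cancels in before-and-after differences, but it carries fully into comparisons with published potentials.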